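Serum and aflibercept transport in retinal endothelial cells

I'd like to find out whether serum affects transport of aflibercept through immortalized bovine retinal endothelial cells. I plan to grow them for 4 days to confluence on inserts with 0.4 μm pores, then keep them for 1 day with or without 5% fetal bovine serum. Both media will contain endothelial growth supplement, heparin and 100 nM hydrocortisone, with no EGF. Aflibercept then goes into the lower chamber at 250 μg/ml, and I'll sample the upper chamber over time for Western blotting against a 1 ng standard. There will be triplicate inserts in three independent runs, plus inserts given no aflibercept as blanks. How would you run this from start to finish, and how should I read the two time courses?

Aflibercept is an Fc fusion protein of about 115 kDa, so tight endothelial junctions largely exclude it, while cells can take it up and recycle, degrade or release it on the other side. Its appearance in the upper chamber measures net basal-to-apical passage, including any leak.

Grow the cells on coated inserts for 4 days, then rinse and switch both chambers to the assigned medium for 1 day. Measure transendothelial electrical resistance before the switch, before dosing and at the end. Serum withdrawal could loosen junctions, but one day with growth supplement and hydrocortisone should be tolerated, and these readings will tell you.

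Add aflibercept below at 250 μg/ml, keeping the fluid levels equal. Sample the upper chamber at roughly 0, 1, 2, 4, 8 and 24 hours, replacing each small aliquot with matching medium. Blot equal volumes with an anti-human Fc antibody, with both conditions and the 1 ng standard on each gel. Prepare the standard in each medium, since serum protein can affect band intensity. The blanks will reveal any cross-reacting bands.

In a 10 μl load, 1 ng corresponds to 0.1 μg/ml, or just 0.04% of the donor concentration, so sensitivity should be ample. Dilute strong samples into the linear range. Convert signals to cumulative amounts, correcting for aliquots removed, and fit the linear part of each curve. Average the triplicates and compare slopes paired by run, with n = 3.

With resistance stable and similar, a steeper curve without serum means that serum reduces transport, and a shallower one means that it promotes transport. Overlapping curves mean no effect large enough for these blots to resolve. Faster passage accompanied by falling resistance would instead point to leak between cells.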